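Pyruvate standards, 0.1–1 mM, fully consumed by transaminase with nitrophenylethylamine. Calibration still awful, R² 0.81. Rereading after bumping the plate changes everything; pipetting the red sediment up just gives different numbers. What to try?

The precipitate is almost certainly your problem. The red product is insoluble, so the reader sees however much solid happens to lie in the beam, and pipetting only rearranges it. I'd collect it on an adhesive seal, where it forms a transparent layer you can read through.

- Set up fresh 200 µL standards with 10 mM donor in a clear plate, in triplicate, with a blank containing everything except pyruvate.
- Seal tightly with clear adhesive PCR film. Shake film side down, liquid touching the adhesive, at 37 °C and 600 rpm to completion, about 24 hours.
- Turn upright and read through the film at 440 nm, averaging nine positions per well. Don't resuspend or replace the film, since it holds your signal.

Now bump the plate and reread. If the numbers hold, you've fixed the settling. Expect a line up to about 1 mM, but films may differ, so check yours for leaks and linearity. If it curves reproducibly, narrow the range or fit a curve, keeping donor concentration and development time identical.

If it still scatters, try dissolving upright 50 µL reactions with 150 µL DMSO, spinning out haze and reading at the absorbance maximum. A red pellet means extraction is incomplete. Failing that, keep the color as a yes/no screen and quantify donor consumption or derivatized alanine by HPLC.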